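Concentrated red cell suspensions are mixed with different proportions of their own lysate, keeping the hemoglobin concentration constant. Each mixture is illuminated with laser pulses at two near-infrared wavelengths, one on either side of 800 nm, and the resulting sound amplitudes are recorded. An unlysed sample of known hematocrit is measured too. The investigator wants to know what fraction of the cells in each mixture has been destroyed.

In such samples, photoacoustic amplitude declines almost linearly with lysis, even though the released hemoglobin remains present and still absorbs light.

**Question 1. Will the calculated total hemoglobin be the same in every mixture?**

It will not. Normalize the amplitudes for fluence and gain, and solve P = εHb·a + εHbO2·b at both wavelengths, where each ε is an extinction coefficient. The apparent total, T = a + b, behaves like intact-cell hematocrit. Taking it literally would suggest that hemoglobin had vanished.

**Question 2. Suppose the unlysed sample has 50% hematocrit and total T0. What does T/T0 = 0.86 imply?**

Intact hematocrit is about 50% × 0.86 = 43%, and lysis is about 1 − 0.86 = 14%. Without the baseline, this mixture could pass for undamaged blood with fewer cells.

**Question 3. What should be checked before reporting that figure?**

The relation has been tested only narrowly, so correct it using same-donor standards spanning 0–30% lysis. Establish the detection limit with replicates, and confirm by independent assay that preparation removed no hemoglobin.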